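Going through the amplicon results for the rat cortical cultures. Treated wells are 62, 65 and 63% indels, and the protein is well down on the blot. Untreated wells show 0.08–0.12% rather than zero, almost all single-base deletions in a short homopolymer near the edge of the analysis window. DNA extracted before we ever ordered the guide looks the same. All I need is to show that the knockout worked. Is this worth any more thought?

No, your knockout worked. Consistent 62 to 65% indels and clear protein loss are the evidence you need.

The 0.1% is ordinary background from PCR or sequencing slippage in a homopolymer, and finding it in DNA that predates the guide rules out stray editing as the explanation. Report treated and untreated values as measured alongside the blot, describe the cultures as a bulk-edited population, and move on.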